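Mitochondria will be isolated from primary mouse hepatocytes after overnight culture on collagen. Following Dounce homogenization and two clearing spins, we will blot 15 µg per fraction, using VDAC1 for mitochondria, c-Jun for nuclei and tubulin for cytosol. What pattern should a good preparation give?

This draft assumes that a marker stays exclusive in a new setting, where additional sources may pass for the intended one. Fly geneticists meet that logic when a fluorescent label that reliably identifies mutant cells in developing wings also lights nonmutant brain lineages, probably through epigenetic silencing of its repressor.

Here the additional source could be the mitochondria themselves. Expect enriched VDAC1 and faint tubulin, but a c-Jun band might persist and get good material discarded.

In some human cells, including HepG2, c-Jun and Jun-D reside in mitochondria, so their bands cannot prove nuclear contamination. For mouse hepatocytes this is only a suspicion, which calls for a structural marker.

1. Probe all fractions for histone H3 alongside c-Jun.
2. Require strong nuclear H3, with little or none in mitochondria on a long exposure.
3. Repeat the clearing spin for obvious H3, but never for c-Jun alone.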